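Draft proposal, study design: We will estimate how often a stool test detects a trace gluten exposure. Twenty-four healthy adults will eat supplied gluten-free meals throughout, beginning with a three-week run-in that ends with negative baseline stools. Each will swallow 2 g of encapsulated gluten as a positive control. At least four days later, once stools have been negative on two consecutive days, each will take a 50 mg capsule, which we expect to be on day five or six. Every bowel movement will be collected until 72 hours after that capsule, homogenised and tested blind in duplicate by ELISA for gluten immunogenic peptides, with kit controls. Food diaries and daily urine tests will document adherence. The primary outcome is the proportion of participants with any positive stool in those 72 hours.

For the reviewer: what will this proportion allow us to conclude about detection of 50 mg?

The positive control is forty times the trace dose, and the ELISA cannot tell which capsule a peptide came from. If only 2.5% of the material from the first remained in the bowel, it would match the entire second dose. The outcome therefore depends on clearance being nearly complete by day five or six.

Two consecutive negative days do not establish that. They show that the stools passed were below the cutoff, but say less about material still in the proximal colon. These peptides resist digestion, and colonic contents mix and empty unevenly, so a retained portion could appear after negative samples. A residue too small to register alone could also combine with the 50 mg contribution to cross the threshold. Because any single positive stool counts, either event would turn a miss into an apparent detection, particularly in participants with slow transit.

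Other sources of error are better controlled. The three-week run-in and negative baseline make gluten from the previous diet unlikely. Supplied meals, diaries and urine tests limit the risk of substantial lapses, although urine reflects recently absorbed peptide and cannot show that the colon is clear. Complete collection and homogenisation address missed stools and patchiness within a specimen, while blinded duplicates and kit controls address analytical error. None of these distinguishes carryover, which would be a real signal assigned to the wrong dose.

As designed, the proportion describes positivity after 50 mg in people who took 2 g several days earlier. It risks overstating detection of an isolated trace exposure. I cannot say how large the bias would be, and it may be small, but I am confident that these data could not reliably separate it from true detection.

I recommend reversing the order. Give 50 mg directly after the negative baseline, complete the 72-hour collection, and then give 2 g as the positive control. The proportion would then estimate detection of a single encapsulated 50 mg dose, to within roughly twenty percentage points with 24 participants.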